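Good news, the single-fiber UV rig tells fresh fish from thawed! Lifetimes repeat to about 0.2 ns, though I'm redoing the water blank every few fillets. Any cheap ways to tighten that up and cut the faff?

Nice result! My first move would be to look at one well-averaged water blank, since you're probably reblanking to follow laser drift or tip fouling.

1. Overlay the blank on a fish trace. In cladding-launched, germanium-core double-clad fiber, background is mainly a burst from the launch end, leading the fish signal by about 10 ns per meter. Your fiber may differ, but if the blank is flat by the time the fish signal rises, start a fixed window in that gap and subtract only the baseline. If they overlap, try a longer fiber, or match the blank's amplitude and timing to each trace's early signal and subtract it.
2. Clean the tip between fillets, because oil and protein films fluoresce and can't be gated out. Use dilute detergent, water, then isopropanol, and reblank only if a quick water dip still looks different.
3. Fix the geometry. Tape down the fiber and add a stainless steel spacer holding the tip 1 to 2 mm off the flesh.
4. Warm up for 20 to 30 minutes and keep detector gain fixed, since changing photomultiplier voltage shifts the timing. Trigger from a photodiode if you have one.
5. Average about five spots per fillet at a consistent temperature, avoiding dark muscle, fat and connective tissue. Keep exposures short to limit bleaching.

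To see where effort will pay, compare ten readings without moving, ten lifting and replacing the probe, and ten at different spots. These reveal instrument noise, positioning and the fish itself. If the fish dominates, the rig is already good enough, so just sample more spots.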